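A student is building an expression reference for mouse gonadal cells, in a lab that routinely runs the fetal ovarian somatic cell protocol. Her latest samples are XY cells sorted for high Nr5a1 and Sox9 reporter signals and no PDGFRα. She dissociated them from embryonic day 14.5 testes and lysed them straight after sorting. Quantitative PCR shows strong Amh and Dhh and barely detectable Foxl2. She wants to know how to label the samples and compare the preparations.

Start from what produces the signal. Transcript levels reflect a cell's fate, and fate reflects the signals it received while differentiating.

In stem cells taken through the ovarian protocol, those signals favor Foxl2 over Amh even when a Y chromosome is present. WNT signaling promotes ovarian fate, so obtaining Sertoli-like cells there calls for 20 μM IWR1 from day 4, alongside the usual BMP4 and FGF9.

Her cells differentiated inside a testis and never entered culture. No induction medium could have feminized them, so there is nothing to redirect. The ordinary reading follows: Nr5a1 marks gonadal somatic cells, the PDGFRα gate removes interstitial cells, and Sox9 with strong Amh and Dhh identifies Sertoli cells. She should label them fetal Sertoli cells.

The comparison follows from how PCR works. Each cycle roughly doubles the product, so an earlier threshold cycle, Ct, means more starting transcript. For each sample, she calculates ΔCt = Ct(target) − Ct(reference gene). Subtracting the ΔCt of a chosen baseline preparation gives ΔΔCt, and relative expression is 2^(−ΔΔCt), provided both assays amplify efficiently.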